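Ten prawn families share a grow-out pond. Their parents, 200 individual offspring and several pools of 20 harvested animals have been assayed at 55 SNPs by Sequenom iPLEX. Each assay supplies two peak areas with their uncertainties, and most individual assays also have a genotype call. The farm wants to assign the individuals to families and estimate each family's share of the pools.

Suppose each area equals true signal plus a baseline contribution roughly the size of its uncertainty, u. An AA prawn gives (S + u, u), tilting further off its axis as S falls. A balanced heterozygote stays diagonal. Subtracting each peak's uncertainty therefore tightens homozygotes while sparing heterozygotes. This model is approximate, so check your cluster plots.

From adequately strong corrected areas (x, y), floored at zero, calculate p = atan2(y, x) / (π/2).

Leftover offsets still displace the endpoints, which centring heterozygotes cannot repair. Hence, interpolate pool frequencies through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside.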